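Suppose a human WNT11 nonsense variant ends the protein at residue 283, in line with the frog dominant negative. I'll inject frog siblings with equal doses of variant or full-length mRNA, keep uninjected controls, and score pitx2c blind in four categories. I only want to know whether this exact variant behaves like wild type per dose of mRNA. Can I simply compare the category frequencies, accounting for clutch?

Yes is the likely instinct, though an endpoint shared with a relative's inhibitor invites caution. Matching cuts needn't give matching potency, probably because stability varies. Human WNT11 ending at 283 accumulates poorly, and a cut 12 residues earlier strengthens it while weakening the frog protein. Someone seeking a strong reagent would have to compare endpoints.

Your endpoint, however, is fixed by the question. Low abundance may well occur, but it is part of what this variant does per dose, and no neighbouring truncation could change that answer. Go ahead and compare left, right, bilateral and absent frequencies in a multinomial model that includes clutch.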